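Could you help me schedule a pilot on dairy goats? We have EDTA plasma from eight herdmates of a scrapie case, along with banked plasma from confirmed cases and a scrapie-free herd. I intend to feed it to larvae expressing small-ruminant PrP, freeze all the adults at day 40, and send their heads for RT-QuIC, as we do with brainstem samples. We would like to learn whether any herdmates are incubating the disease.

Blood from prion-infected animals can make PrP flies sick without making their heads seed RT-QuIC, although brain does both. Freezing everything for that assay risks missing your cases, so build the schedule around living flies.

Begin with the banked plasma, because the limited evidence from deer and sheep may not extend to goats. Match anticoagulant and storage, dilute 1:100 in buffered saline, and add 250 microlitres to food holding third-instar larvae. Expose non-PrP flies with the same driver too, and include buffer alone.

Transfer adults to clean food at 25 °C. For every condition, follow three groups of 15 age-matched, mated females in repeated climbing tests. Regress each group's performance on age, and log deaths three times weekly.

Use the known donors to choose a follow-up period and minimum slope difference, then test that fixed rule on separate, blinded donors.

If it holds, screen the herdmates. Flag those whose plasma significantly steepens decline relative to scrapie-free plasma in PrP flies alone. Reduced survival by log-rank test strengthens the finding, and blank fly RT-QuIC does not cancel it. Seek independent confirmation in each flagged goat.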